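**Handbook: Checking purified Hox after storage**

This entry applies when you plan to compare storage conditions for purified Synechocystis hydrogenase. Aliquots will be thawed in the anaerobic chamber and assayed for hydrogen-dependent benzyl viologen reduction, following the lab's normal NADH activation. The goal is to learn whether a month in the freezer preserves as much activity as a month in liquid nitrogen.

1. Validate the assay first, so that a stalled reaction isn't blamed on storage. Crude Synechocystis extract under about 3.6% H₂ plateaus within roughly half an hour despite anaerobic handling. Desalting combined with reduced glutathione gives it about double the maximum rate and over two hours of reaction. Purified enzyme may or may not benefit.
2. Protect aliquots from air. In extract, mere seconds destroy about nine tenths of the initial rate, and glutathione offers only a delayed, limited rescue.
3. Divide a fresh aliquot, and desalt one part into anoxic buffer. Match protein concentrations afterward, because the column dilutes about fivefold.
4. Test each part with and without 2.5 mM reduced glutathione for 200 minutes, to separate the two effects and reveal late fading.
5. Include normal NADH activation and a thiol-only blank. Subtract matched controls lacking hydrogen, since NADH can also feed dye reduction.
6. Keep NADH activation unless a treatment surpasses it. If one does, apply the simplest best-performing treatment to every stored aliquot.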